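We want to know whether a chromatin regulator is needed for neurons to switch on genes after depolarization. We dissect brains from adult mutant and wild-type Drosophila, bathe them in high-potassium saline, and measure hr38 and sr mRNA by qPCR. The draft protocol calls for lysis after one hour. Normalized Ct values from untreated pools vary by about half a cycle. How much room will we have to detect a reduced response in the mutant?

Start with how the signal arises. Each PCR cycle ideally doubles the product, so an F-fold induction shifts Ct by log2(F). F depends on how much mRNA has accumulated by lysis.

An hour suits optogenetic or thermogenetic firing, but induction by KCl is slower, for unknown reasons. At 60 minutes, expect only about 2.5-fold for hr38 and 1.5-fold for sr. The shifts are therefore log2(2.5) ≈ 1.3 cycles and log2(1.5) ≈ 0.6 cycles.

Even a mutant with no induction would differ from wild type by only those amounts. A partial defect could disappear into your half-cycle scatter. It follows that you should let the response grow and harvest at about 90 minutes.

Incubate continuously in saline with 85–90 mM KCl, lowering NaCl by as much as you raise KCl, then lyse immediately. Use hr38 as the main marker. For each genotype, calculate induction against time-matched saline brains, and include freshly dissected brains to reveal incubation stress.

Evidence for this timing is limited, and the peak may come later. If you can, compare 60, 90 and 120 minutes in wild type first.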